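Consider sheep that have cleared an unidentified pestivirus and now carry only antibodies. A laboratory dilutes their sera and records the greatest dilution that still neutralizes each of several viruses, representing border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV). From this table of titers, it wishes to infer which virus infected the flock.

Write a titer roughly as T = A × C, where A is the strength of the animal's response and C is its cross-reactivity with the test strain. Dividing two titers from one serum cancels A, leaving a comparison of strains.

That comparison extends to species only if C varies little within each. For antibodies to the CSFV-related Italian ovine pestivirus, this fails: the order tends to be CSFV genotype 2, then BDV far behind, then CSFV genotype 1. Omit genotype 2 and BDV wins by default.

It follows that the initial panel needs both genotypes, preferably with two genotype 2 strains, besides BVDV-1, BVDV-2, two BDV strains and ideally the ovine virus. Since poor matches drag averages down, define S as the maximum endpoint titer within a species. Calculate R = largest S / second-largest S. By convention, R ≥ 4 across animals identifies the nearest panel member.

Nearness does not establish identity, so a genotype 2 lead requires official exclusion of CSFV. Support for this ordering is narrow, and sequencing later lambing material is the check.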